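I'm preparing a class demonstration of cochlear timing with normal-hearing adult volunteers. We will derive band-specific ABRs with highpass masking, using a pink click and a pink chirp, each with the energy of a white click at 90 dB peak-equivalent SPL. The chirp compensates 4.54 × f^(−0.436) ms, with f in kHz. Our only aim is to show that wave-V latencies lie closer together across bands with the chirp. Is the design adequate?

Yes, it is. A pink spectrum becomes a problem at this level when you want amplitude gain, because basal bands come out smaller than with a matched click and the overall benefit falls short of a white chirp's. Your outcome is latency spread alone, and a pink chirp still narrows that substantially by offsetting the travelling-wave delay.

Derive the bands in the usual way, pick wave V in each, and plot latency against band frequency for both stimuli. Compare the ranges from earliest to latest, and go ahead with the pink pair you planned.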